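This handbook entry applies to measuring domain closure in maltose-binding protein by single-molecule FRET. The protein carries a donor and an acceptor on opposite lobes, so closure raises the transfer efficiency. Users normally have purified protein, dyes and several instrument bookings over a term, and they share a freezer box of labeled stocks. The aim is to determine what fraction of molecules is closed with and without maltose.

A quick histogram from a thawed stock could report storage damage as closure without ligand. Labeled EF-Tu sometimes develops a population at efficiency 0.9–1 after thawing, even when flash-frozen in 25% glycerol. That is a practical observation with ATTO 488 and Alexa Fluor 647, and it may not apply to our protein. These steps establish whether it does.

1. **Label shortly before each booking.** Use small batches of recently purified protein, keep the working portion dark on ice, and measure promptly. Freeze only backups, because you need a sample that freezing cannot have altered.
2. **Predict both peaks.** Use E = 1/[1 + (R/R₀)⁶] with your dye distances. The nearer the closed state lies to 0.9, the more easily an artifact hides in it. A false fraction f turns a true closed fraction p into f + (1 − f)p, so an assumed 5% artifact would nearly double a 5% closed population.
3. **Equilibrate consistently.** Wait until the histogram stops changing with incubation time, and measure at 50–100 pM with the intended maltose concentration maintained. Otherwise, incomplete equilibration could resemble a storage effect.
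4. **Record never-frozen references.** Collect replicates without maltose and with saturating maltose to establish normal variation.
5. **Run the maltose-free control at every session and for every thawed tube.** Mostly open protein shows spurious high FRET most clearly, and one good tube cannot vouch for its neighbors. Compare the fraction of doubly labeled molecules above 0.9 with the reference.
6. **Relabel if the increase exceeds fresh replicate variation.** Discarding high-efficiency bursts can also discard real closed molecules.
7. **Confirm function and reproducibility.** Maltose must still promote closure, and conclusions need at least three measurements from two purifications.

Frozen stocks become acceptable for routine work once thawed samples repeatedly agree with fresh ones. Shelf life on ice is unknown, so the same control governs unfrozen stocks.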